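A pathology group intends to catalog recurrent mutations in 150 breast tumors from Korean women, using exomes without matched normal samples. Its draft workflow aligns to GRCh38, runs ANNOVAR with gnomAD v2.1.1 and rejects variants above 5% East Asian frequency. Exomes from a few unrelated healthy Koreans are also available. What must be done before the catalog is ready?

An allele can be common in people yet absent from a database, because it was not covered, was not called or was written another way. The draft's older annotation can miss even very common alleles on GRCh38, allowing them into the catalog as apparent cancer mutations.

The chief change is to annotate normalized variants with gnomAD v4.0 or later, distinguishing missing values from zero. Roughly a quarter more distinct coding and splice variants can be removed this way. These may be previously missed alleles or artifacts listed as common, so removals should be tagged rather than erased, with known somatic hotspots preserved.

A smaller addition comes from also rejecting alleles above 5% in KOVA 2 or in East Asians in gnomAD genomes, ExAC or 1000 Genomes. Frequent survivors should be looked up individually, and the shortlist rechecked against KRGDB at that threshold.

Lastly, the group should process the healthy exomes identically for comparison. Wherever over half of a candidate's carriers show the variant in 40–60% of reads, the catalog should list it as possibly germline.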